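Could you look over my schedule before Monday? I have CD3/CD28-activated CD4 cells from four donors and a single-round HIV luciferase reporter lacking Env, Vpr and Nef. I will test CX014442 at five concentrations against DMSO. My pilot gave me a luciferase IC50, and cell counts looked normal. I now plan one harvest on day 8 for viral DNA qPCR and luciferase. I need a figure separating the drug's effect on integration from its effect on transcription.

Move your main harvest to day 3. Even with those deletions, expressing cells appear to be outgrown, and normal counts will not reveal it. Your DMSO wells can shed proviruses while LEDGIN-silenced ones persist, flattening or inverting the day 8 curve.

1. Add raltegravir at matched IC50 multiples to show reduced integration alone, remembering that high doses can also leave quiet proviruses.
2. On day 3, measure protein-normalized luciferase and run nested Alu-LTR qPCR against a single-copy gene. Total DNA would include unintegrated forms.
3. Plot A = treated/DMSO integrated copies per cell as your integration panel. Plot DMSO-normalized luciferase divided by A as your expression panel.
4. Repeat Alu-LTR qPCR on the same cultures on day 7, and calculate the corresponding ratio B. B/A is the inflation caused by waiting. If it grows with dose, describe the late data as surviving proviruses.

Outgrowth is an inference from few donors, so examine B/A in each of yours. Add days 2 and 4 if you need precision, since selection could begin early.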